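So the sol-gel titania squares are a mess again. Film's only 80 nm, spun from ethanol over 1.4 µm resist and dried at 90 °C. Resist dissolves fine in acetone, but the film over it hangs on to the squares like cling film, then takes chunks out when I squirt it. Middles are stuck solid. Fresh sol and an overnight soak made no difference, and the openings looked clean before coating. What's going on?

The sol coats the resist sidewalls and gels into one continuous skin, tying the squares to the waste. It goes on far thicker than 80 nm, so it may well submerge your resist. Acetone can't dissolve that skin, so squirting tears it.

1. I'd switch to etching. Spin a blanket film, dry at 90 to 120 °C, and pattern resist over the squares (opposite tone or mask). Etch before annealing, while it's still amorphous, using CF₄ plasma or dilute buffered HF with full HF precautions. Both attack glass and oxide, so time it on a scrap, checking that the film survives developer too.
2. If you can't etch, try 15 to 20 µm resist, so each square can dry isolated in a deep well. A sol may gel before it separates, so test on a scrap. Alternatively, use an undercut bilayer, dilute the sol twofold and sonicate briefly, expecting thinner squares and some ragged edges. Ethanol attacks many positive resists and can ruin the undercut, so check either profile after spinning on ethanol alone.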